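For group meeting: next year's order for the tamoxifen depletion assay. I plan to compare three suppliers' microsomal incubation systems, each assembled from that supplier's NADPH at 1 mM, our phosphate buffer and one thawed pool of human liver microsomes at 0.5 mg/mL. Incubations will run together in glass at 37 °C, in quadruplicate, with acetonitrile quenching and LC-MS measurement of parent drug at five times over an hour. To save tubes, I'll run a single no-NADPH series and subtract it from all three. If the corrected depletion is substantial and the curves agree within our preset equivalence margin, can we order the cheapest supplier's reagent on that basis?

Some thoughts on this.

Matching depletion curves would normally mean that the three reagents are interchangeable for this assay. For that reading to fail, something other than NADPH-supported metabolism would have to produce the agreement, or the shared control would have to hide a difference between suppliers.

The control is the first candidate. A separate blank for each supplier would be necessary if each provided its own buffer, microsomes or regenerating mixture. Here only the NADPH differs, so omitting it leaves three identical incubations, and one series represents them all. Any error in that series affects the absolute corrected depletion, but cancels from differences between suppliers when the same values are subtracted.

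Tamoxifen is lipophilic and sensitive to light, so adsorption or photochemical loss could imitate metabolism. However, the tubes share the same glass, protein concentration and handling, and the control should capture those losses. Microsomal binding lowers the free concentration equally in all arms. An impurity that destroyed tamoxifen directly would escape the control, but it would have to offset poorer enzymatic activity closely enough to reproduce the whole time course, which is implausible.

A more realistic possibility is that 1 mM NADPH is enough of an excess to conceal modest differences in purity. That would limit any claim about chemical quality, but it would not undermine a purchase for use at that same concentration. Inhibitory contamination or cofactor exhaustion large enough to matter should appear as slower depletion or earlier flattening. Substantial corrected loss also excludes the trivial case in which the curves agree because nothing happened.

Genuine equivalence is much the likeliest explanation. Provided that the uncertainty in the differences falls within the preset margin, the cheapest supplier's NADPH can be ordered with good confidence for this assay, and the single no-NADPH series is sufficient.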